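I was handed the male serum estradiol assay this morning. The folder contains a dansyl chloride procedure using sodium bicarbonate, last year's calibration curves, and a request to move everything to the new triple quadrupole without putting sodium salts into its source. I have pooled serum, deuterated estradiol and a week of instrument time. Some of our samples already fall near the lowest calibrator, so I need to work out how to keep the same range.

My first thought is 4-dimethylaminopyridine (DMAP), since it is the standard catalyst for this sort of chemistry. But I should expect only about two-thirds of the buffer's product from it, which would push my limit up by roughly half. With pyridine-3-sulfonyl chloride I would keep less than half the product. DMAP is fine with the activated aryl fluoride MPDNP-F, so I have to pick the base for the reagent I actually have.

That means quinuclidine in acetonitrile, which should keep pace with the buffer. Perhaps it deprotonates the phenol better, given a conjugate-acid pKa near 11 against DMAP's 9.7 in water. That explanation is unproven, and the ranking itself has little independent support, so I want my own check.

First I will dry spiked extracts and add dansyl chloride with enough quinuclidine to take up all the HCl formed. I must make sure the bottle is the free base. A reagent sold as a hydrochloride would need an additional equivalent. I will begin with 15 minutes at 60 °C, then vary time and base concentration in replicates until the signal stops climbing.

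A flat response could still be a poor one, so I also need the same quantity of estradiol put through the old buffered reaction. Both sets get identical desalting. My figure of merit is 100 times the quinuclidine product area divided by the buffer product area, and I want about 100%. I must export raw areas. The deuterated standard loses yield along with the analyte, so the software's ratios would look healthy even as my peaks shrank.

Next I will inject a reaction blank while infusing ready-made dansyl estradiol after the column, to see whether any shortfall is really suppression. The early base peak goes to waste. Finally, I will establish the quantification limit in serum. If anyone asks whether the reaction is complete, I will have to measure unreacted estradiol too.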